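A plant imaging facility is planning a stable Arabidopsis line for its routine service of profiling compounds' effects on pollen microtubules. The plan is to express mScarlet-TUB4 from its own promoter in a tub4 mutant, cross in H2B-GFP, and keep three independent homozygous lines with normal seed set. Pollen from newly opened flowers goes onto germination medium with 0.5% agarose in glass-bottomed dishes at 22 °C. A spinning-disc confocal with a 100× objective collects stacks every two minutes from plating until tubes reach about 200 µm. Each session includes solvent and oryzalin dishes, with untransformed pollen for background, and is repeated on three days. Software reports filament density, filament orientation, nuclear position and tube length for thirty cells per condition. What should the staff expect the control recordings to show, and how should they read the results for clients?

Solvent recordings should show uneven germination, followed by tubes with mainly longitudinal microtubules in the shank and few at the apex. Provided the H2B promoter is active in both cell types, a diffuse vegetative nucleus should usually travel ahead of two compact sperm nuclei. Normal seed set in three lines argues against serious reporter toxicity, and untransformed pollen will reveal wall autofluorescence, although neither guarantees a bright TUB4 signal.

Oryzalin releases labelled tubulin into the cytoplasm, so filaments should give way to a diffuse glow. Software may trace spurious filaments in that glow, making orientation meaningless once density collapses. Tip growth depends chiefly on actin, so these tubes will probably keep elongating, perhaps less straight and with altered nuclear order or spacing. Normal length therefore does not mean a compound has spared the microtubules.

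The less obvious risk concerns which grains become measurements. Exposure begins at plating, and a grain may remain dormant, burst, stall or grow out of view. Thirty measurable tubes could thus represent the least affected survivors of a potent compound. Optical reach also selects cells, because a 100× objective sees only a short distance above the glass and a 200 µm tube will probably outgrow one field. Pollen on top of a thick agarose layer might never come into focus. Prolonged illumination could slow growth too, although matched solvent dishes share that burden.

Counting every grain would expose that selection, but can the reporter show microtubules in a cell that has no tube yet? Seed set cannot answer that, and neither can reasoning from the construct. Experimental evidence, though still sparse, suggests that mScarlet-TUB4 tends to label filaments in tubes while staying diffuse in grains, even though hydrated grains contain arrays. Solvent grains may therefore look just like oryzalin grains. Laboratories differ on this, so staff should compare their untreated grains and tubes with wild-type pollen stained for β-tubulin. Filaments visible only by antibody would mark a limit of the reporter.

The facility should build the line and offer it as an assay of tube microtubules, with pollen held against the coverslip. Clients should receive the germination outcome of every grain, and filament measurements against same-day solvent tubes of similar length. Grain density and orientation should be marked as not measurable unless the staining validates them, and a diffuse grain should not be reported as depolymerised.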